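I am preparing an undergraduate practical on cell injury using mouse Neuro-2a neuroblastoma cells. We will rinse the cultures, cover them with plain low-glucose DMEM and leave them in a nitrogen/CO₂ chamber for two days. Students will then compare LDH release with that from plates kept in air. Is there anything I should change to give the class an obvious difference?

**Best answer:** Use deoxygenated growth medium containing 10% fetal calf serum. In plain medium, neuroblastoma cells may barely suffer, apparently because they make less protein and glycolysis covers their reduced ATP needs. By the same logic, expect translation inhibitors to protect. Have students subtract a cell-free medium blank to correct for serum LDH.

This effect is known from one human line, and results elsewhere are mixed: lowering serum worsens hypoxic death in some non-neuronal tumour lines. Before term, rehearse with and without serum for 24, 48 and 72 hours, alongside matching plates in air.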